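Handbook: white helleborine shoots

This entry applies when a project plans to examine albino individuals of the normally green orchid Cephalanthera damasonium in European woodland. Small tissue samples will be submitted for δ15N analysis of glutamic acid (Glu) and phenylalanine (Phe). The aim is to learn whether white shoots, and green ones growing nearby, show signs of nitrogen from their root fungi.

1. Include several autotrophs from each orchid's 2 × 2 m plot, and use several plots. They supply the essential baseline. Green helleborines cannot serve, since they also draw on fungi.
2. Clip fungus-free leaves, preferably at one stage. Colonised roots may dampen the Phe signal, while stage matching is a precaution of unconfirmed value.
3. Compute ε = orchid δ15N − plot autotroph mean δ15N, separately for Glu and Phe. Japanese plants fed wholly by fungi are about 10 to 15‰ high in both, which vanishes in the Glu minus Phe term of trophic position and makes them seem autotrophic. Look for this in albinos, and regard use in green shoots as preliminary.
4. Check ε against reference scatter, because autotrophs vary too. Two clear excesses are compatible with fungal nitrogen. A single or small excess needs repeating with matched tissues, and none means no support.
5. Avoid ranking dependence by ε, since partly fungus-fed plants can exceed fully fed ones.
6. File both ε values, and never record inorganic nutrition on the strength of trophic position.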